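A heart researcher would naturally assume that the protein Acta2 marks activated fibroblasts, the scar-forming cells, as it does in mammals. Yet when a drug blocks regeneration in surgically injured zebrafish hearts, the extra Acta2-positive cells lack an independent fibroblast label.

Similarly, a genetic reporter used to count mouse innate lymphoid cells also labels T cells, inflating counts by different amounts in different tissues. Both labels take in more than their intended population.

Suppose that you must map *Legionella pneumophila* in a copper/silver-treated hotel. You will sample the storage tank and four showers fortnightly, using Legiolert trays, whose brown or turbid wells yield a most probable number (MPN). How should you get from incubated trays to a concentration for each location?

| Signal | Target | Other source | Independent check |
|---|---|---|---|
| Acta2 | Fibroblasts | Unidentified cells | Fibroblast reporter |
| Reporter | Innate lymphoid cells | T cells | CD5 staining |
| Changed well | *L. pneumophila* | Other bacteria | Species-specific PCR |

A shower colonized by another bacterium could therefore mimic treatment failure.

False positives can repeatedly saturate one outlet's trays while the tank gives true positives. Before discarding any tray, test randomly chosen positive wells of both sizes by species-specific PCR, sampling under BSL-2 containment. If all confirm, report the MPN and the number tested. Otherwise, test the remaining positives and recalculate from confirmed wells, or report the tray as unquantifiable.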